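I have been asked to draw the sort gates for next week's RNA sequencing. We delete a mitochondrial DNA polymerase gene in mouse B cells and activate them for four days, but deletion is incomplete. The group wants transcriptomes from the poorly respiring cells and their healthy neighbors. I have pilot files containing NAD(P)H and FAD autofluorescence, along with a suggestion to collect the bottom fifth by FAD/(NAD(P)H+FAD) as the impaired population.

That gate assumes that NADH piles up, as it does just after adding an inhibitor. Our cells will have been defective for days. They may never acquire the extra NAD(P)H of activation, which would put them toward the top of the ratio distribution. I could end up labeling the libraries backward.

The reversal has not appeared in every lab's hands, so I need another pilot. I will run resting and activated cells from deleted and control mice, matched by surface markers. Aliquots will spend 45–60 minutes with or without glucose, because compensating mutants may brighten in glucose and move across my gate.

Then I will record baselines at a fixed temperature, titrate oligomycin around 10 µM, and reread until the signal stabilizes. If the high-ratio population has resting-level NAD(P)H and stays put while controls brighten, it is my candidate impaired fraction.

I will confirm that by measuring oxygen consumption in trial-sorted fractions. Only then will I sort untreated cells for RNA, using the same glucose concentration.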